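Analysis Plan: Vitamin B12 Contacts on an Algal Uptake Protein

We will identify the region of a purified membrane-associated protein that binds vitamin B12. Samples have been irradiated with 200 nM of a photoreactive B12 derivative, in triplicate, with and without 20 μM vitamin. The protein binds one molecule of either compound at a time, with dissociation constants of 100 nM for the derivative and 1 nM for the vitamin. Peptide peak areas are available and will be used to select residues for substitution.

We will retain only adducts reproducibly suppressed by the vitamin. That filter can miss real sites when a small, hydrophobic, weak ligand is outcompeted by its probe or shares a pocket with it. Here binding is mutually exclusive, and the vitamin is both 100 times tighter and 100 times more concentrated, so protection at its site should be essentially complete. Unprotected adducts therefore need no further ranking. We will compare labeled/(labeled + unlabeled) peak areas between conditions, model the pocket near protected residues, and test substitutions for folding and binding.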